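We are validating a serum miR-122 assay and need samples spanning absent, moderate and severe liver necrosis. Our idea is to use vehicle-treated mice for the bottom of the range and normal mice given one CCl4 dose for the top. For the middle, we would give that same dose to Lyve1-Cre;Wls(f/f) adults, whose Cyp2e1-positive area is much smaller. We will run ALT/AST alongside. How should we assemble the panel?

Your middle group could turn out to be a second blank. Although Cyp2e1 activates CCl4, damage need not scale with stained area. Mice already lacking endothelial Wls can retain positive hepatocytes yet have normal transaminases and intact tissue after a single dose.

Before banking serum, give a few mice of each genotype CCl4 or vehicle. Bleed within the first day and on day 2, then score necrosis blind. Compare dosed mutants with both their vehicle group and dosed controls. The early sample matters because evidence for protection is sparse, and your assay might detect a brief leak.

Assign samples to tiers by measured necrosis, supported by ALT/AST. If the mutants stay at baseline, pilot lower doses in normal mice to fill the middle. Any substitute line needs its own check: stellate Rspo3 deletion reduces necrosis, whereas endothelial Rspo3 deletion leaves it unchanged.

Should you later want serum from Wls mutants undergoing repair, use an inducible line, delete after CCl4, and verify that starting damage matches the controls.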